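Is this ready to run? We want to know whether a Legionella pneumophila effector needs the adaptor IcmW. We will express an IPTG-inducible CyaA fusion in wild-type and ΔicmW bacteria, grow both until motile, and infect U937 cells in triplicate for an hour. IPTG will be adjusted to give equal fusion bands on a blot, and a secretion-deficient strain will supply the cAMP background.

Most people would ask whether the mutant makes less fusion, but your blot covers that.

I would ask what else disappears with the deleted protein. Proteins often support their neighbours, so a defect blamed on one activity can belong to another. Cells with scarce, truncated DNMT1, a DNA-methylating enzyme, probably also recruit other gene repressors poorly, which lets drugs seem to remove methylation when they don't.

IcmW works with IcmS, and cells lacking IcmS degrade the secretion coupling protein DotL as they reach stationary phase, around when you will harvest. Export then drops even for adaptor-independent effectors. For ΔicmW this is only a suspicion, but it would exaggerate dependence, and matching growth phases wouldn't help.

So first blot DotL hourly along both growth curves. Dot/Icm is already active in growing cells, so add IPTG in early exponential phase, allow about 2.5 hours, and collect in late exponential phase while DotL levels match. Include the independent effector RalF, which should be delivered equally by both strains.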